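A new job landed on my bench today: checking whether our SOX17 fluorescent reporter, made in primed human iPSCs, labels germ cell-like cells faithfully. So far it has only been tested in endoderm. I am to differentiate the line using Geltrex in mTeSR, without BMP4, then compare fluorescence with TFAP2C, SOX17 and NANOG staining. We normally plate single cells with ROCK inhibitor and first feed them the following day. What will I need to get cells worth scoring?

Which lineages appear depends on the gap between plating and matrix addition. A two-hour gap gives amnion-like cells together with germ cell-like cells, while a full day gives epiblast-like or amniotic cysts lacking them. If I simply added Geltrex at our usual first feed, I might blame dark wells on a perfectly good reporter. So I need an extra medium change at hour 2, containing both 4% Geltrex and 10 µM Y-27632. The inhibitor comes out at hour 24, counted from plating, and fresh Geltrex goes in with every daily feed.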